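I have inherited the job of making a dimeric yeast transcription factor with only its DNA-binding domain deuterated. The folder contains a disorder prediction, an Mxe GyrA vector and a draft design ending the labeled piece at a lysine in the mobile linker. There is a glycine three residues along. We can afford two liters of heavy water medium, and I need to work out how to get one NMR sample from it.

What do I actually need to maximize? It is the amount expressed, multiplied by the fractions that survive to harvest, undergo thiolysis and ligate. The lysine presumably came from a cleavage ranking, which leaves survival out. If that junction hydrolyzes in the bacteria, close to one of my two liters could go into dead fragment.

So I'll cut after the glycine and hold lysine in reserve. Glycine's reputation for release is poor, but it should arrive about nine-tenths intact and come off the chitin adequately with 200 mM MESNA. I'll use well-buffered HEPES at pH 7.4 and allow 12 hours or more at room temperature.

Reports on this are inconsistent, so ordinary water comes first. After six hours of expression at 25 °C, I'll run a gel without thiols and divide each band's intensity by its mass. Free intein over free intein plus fusion gives my loss. Then I'll look for leftover fusion on the treated beads, confirm the +124 Da thioester and ligate as near 1 mM as I can.

For this homodimer, ligating half the chains would complete only about a quarter of the dimers, so I'll budget for a second round. Finally, I'll test DNA binding.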